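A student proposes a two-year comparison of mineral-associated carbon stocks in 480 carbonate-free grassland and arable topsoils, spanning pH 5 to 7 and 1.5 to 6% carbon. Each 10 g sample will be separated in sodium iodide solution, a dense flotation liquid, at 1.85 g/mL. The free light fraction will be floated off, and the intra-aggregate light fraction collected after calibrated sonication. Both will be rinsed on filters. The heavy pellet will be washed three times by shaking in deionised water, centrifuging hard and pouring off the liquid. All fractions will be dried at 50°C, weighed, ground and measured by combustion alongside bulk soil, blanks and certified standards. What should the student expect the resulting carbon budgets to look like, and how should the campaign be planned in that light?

The natural expectation is that the three fractions will add up to the bulk carbon, with most in the heavy pellet. But suppose one soil yields less heavy carbon than another. Could that happen with identical mineral-associated stocks?

Carbonate is excluded, and standards will expose a biased analyser. Leftover iodide adds weight but no carbon, so it largely cancels when concentration is multiplied by fraction mass. Incomplete aggregate disruption could misplace carbon, but the sonication is calibrated, and misplacement would leave the total intact.

That leaves what gets poured away. Concentrated sodium iodide will replace much of the exchangeable calcium that helps hold clay and organic matter together. While the salt is strong, the clay stays flocculated. Once deionised water dilutes it, sodium-saturated clay disperses and organic matter dissolves, so the second and third washes may well run browner than the first. Hard centrifugation can recover much of the clay, but not dissolved carbon or the finest colloids.

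Would the student notice? The weights could look excellent, since little mass need leave and residual salt can replace it. Bulk carbon would reveal a gap, but not which fraction it came from. Calculating mineral-associated carbon by difference would simply assume the answer. And because grassland and arable soils can differ in calcium, pH and organic matter, unequal losses could pass for a land-use effect.

So I expect budgets that fall short, mainly at the heavy fraction's expense, perhaps by a tenth or more in some soils. I am fairly confident of the direction, but the size is a rough judgement, and bias between land uses is only a risk.

Before committing the 480 samples, I would fractionate a dozen spanning pH, texture, carbon and land use, measuring carbon in each wash, the filter rinses and the spent iodide with an iodide-tolerant method. If the washes carry appreciable carbon, the campaign should collect and measure them for every sample, reporting that pool separately beside the pellet, since one average correction would preserve the very bias we are worried about.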